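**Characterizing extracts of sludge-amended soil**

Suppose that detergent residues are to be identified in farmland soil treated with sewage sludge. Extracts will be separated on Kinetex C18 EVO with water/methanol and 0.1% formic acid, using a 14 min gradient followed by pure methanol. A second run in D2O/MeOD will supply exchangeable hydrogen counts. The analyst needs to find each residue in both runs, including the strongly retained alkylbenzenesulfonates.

Locate the strongly retained residues afresh in the deuterated eluent. In standards and river extract on this column, anionic surfactants with a polar head and a long apolar tail can lose up to about 10 min of retention, moving from the methanol hold into a cluster of sharp peaks around the gradient's end. A search at the customary time then suggests, wrongly, that they are absent. The effect is unproven in soil extracts, but the same precautions are the place to start.

First, record dodecylbenzenesulfonate and a late neutral compound in both eluents by unscheduled full scan, with an extended hold. Trace their expected masses throughout. If the surfactant elutes sooner, a reasonable first attempt is to acquire and match all late peaks from 12 min until after their customary times, examining 14 to 17 min first and tuning the limits to the standards.

Then confirm the positions in one soil extract by following the alkylbenzenesulfonate homologues, whose negative-ion masses remain unchanged. Schedule the remaining extracts to cover the times found there.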